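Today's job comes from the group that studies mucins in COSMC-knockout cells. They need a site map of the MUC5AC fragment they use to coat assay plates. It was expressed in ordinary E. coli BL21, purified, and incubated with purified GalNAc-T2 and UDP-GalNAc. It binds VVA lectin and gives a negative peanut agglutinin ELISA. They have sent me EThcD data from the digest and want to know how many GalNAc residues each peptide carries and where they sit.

The detail that matters is that these sugars were added in a tube, using one purified transferase and UDP-GalNAc. BL21 supplies no mucin-type glycosylation, and the reaction contained neither core 1 synthase nor its galactose donor.

Had the protein come from the group's COSMC knockouts, I would include Hex1HexNAc1. Such cells retain C1GALT1 and may make a little core 1 that peanut agglutinin misses. Reports of this are inconsistent, which is why cell-derived batches need their own spectral check. This fragment never passed through those cells, so there is no route to core 1 and no reason to widen the search.

I will proceed normally, with HexNAc (+203.0794 Da) as the only variable glycan on Ser/Thr and enough copies allowed for complete occupancy. Precursor masses will give me the GalNAc count, and the c and z ions will give me positions. Wherever the fragments cannot separate adjacent residues, I will say so. The group will get a Tn site table with approximate proportions for each occupancy state.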